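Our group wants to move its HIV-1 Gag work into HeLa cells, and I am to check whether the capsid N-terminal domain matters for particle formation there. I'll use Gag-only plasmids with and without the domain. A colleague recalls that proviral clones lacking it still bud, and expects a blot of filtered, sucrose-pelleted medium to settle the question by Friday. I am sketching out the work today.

Friday's blot can tell me whether sedimentable Gag gets out, but assembly will take longer. Expressed alone in HEK293T cells, this deletion produces a pellet band while the cells have dense membrane patches and nothing recognizable as a particle. That finding doesn't extend automatically to HeLa, and neither does the proviral experience, some of which rests on bands alone. The disagreement might come from expression context or from the assay, so I need to look in my own system.

I'll transfect mutant, full-length and empty plasmids side by side. After 48 hours the medium goes for pelleting and the cells go into 2.5% glutaraldehyde, for electron microscopy of 60–80 nm sections at 50,000×. A full-length sample without its roughly 100 nm spheres means a rerun.

With that control working, mutant buds and free spheres would establish particle formation in HeLa. Patches alone, with a band, would mean abnormal assembly with pelletable release. I'd then image both pellets, resuspended without detergent, before saying that particles are absent from the medium. I'm booking the sectioning now and holding the verdict until I have images.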